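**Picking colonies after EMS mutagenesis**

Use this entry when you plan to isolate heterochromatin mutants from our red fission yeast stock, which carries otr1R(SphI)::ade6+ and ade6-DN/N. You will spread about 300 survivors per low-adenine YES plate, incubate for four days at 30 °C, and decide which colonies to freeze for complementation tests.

1. Confirm the allele, because complete heterochromatin loss is pink with ade6-DN/N and paler with ade6-m210. Keeping only whites here loses classic mutants.
2. Streak the parent, clr4∆ ade6-DN/N and native ade6+ together first, because results vary among labs.
3. Pick colonies matching clr4∆, which represents complete loss. If it is not clearly pinker than native ade6+, take everything pale.
4. Box whiter isolates separately. They may reveal other silencing factors, but whiter does not mean greater loss.
5. Run reporter RT-qPCR, since color alone can mislead, and take confirmed isolates into complementation tests.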